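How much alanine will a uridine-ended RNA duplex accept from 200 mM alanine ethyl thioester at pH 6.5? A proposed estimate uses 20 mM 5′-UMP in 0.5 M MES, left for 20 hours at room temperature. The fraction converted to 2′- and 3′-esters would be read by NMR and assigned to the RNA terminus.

The measured fraction reflects ester formed minus ester hydrolysed, so a model must resemble RNA in that balance. A 5′-monoester lowers it sharply. My strong suspicion is that its charge raises the diol's pKa and slows formation. RNA has a diester there, and diesters react like nucleosides, whose 5′-hydroxyl contributes almost nothing.

It follows that you should substitute 20 mM uridine and calculate yield as diol esters divided by all uridine species. Results are mixed across laboratories, so run UMP and the duplex beside it at verified pH. Adopt uridine if its yield and sites agree with the duplex, and otherwise measure the RNA directly.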